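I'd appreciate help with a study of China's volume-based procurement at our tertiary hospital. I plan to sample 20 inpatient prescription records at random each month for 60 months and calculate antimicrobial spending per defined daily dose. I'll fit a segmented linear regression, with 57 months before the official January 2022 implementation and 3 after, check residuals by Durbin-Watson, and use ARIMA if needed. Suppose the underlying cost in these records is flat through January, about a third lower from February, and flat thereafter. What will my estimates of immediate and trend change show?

Segmented regression compares the line fitted after implementation with the projection of the earlier line. The 57 flat months fix that projection well, but the later line rests on three points, and January still belongs to the old price regime. A one-month mismatch would matter little with years of follow-up. Here it affects a third of the later data, at the end with most influence on the intercept.

With baseline cost set to 100, January, February and March are 100, 67 and 67. Their least-squares line falls by about 16.7 per month, with fitted values of 94, 78 and 61. If time since implementation is zero in January, the immediate change is only about −6%. If January is coded as one, the level coefficient refers to December and becomes about +11%. The slope is the same either way.

The planned diagnostics would not repair this. The residuals are only about +6, −11 and +6, and Durbin-Watson will largely reflect the preceding 57 months. ARIMA changes the error structure while leaving the misplaced step in position.

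Sampling noise is a further concern, because the drug mix in twenty records can move cost per defined daily dose considerably. If monthly scatter were roughly 10% of baseline, the slope's standard error would be about seven points. Greater scatter could hide its significance, but would not alter the expected pattern.

The estimates will therefore probably show a small, non-significant immediate change and a steep downward trend of about 17% of baseline per month. That misdescribes what is really a single drop of one third with no trend change. The remedy is to establish from pharmacy records when the new prices reached patients, then fit a February step or treat January as a transition month. The January model can be reported as a sensitivity analysis, and any claim about trend should await roughly a year of further data.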